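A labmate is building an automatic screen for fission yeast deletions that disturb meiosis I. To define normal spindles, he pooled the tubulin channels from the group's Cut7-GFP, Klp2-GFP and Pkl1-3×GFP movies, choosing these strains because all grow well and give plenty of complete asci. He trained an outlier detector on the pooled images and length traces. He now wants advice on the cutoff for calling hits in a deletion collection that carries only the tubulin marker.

The reference set needs fixing before any cutoff is chosen. Motor fusions that seem healthy by growth and ascus counts can be partly defective in meiosis I. Pkl1-3×GFP brings short spindles, prolonged metaphase and near-universal anaphase protrusions. Cut7-GFP occasionally causes collapse, and Klp2-GFP lengthens the metaphase spindle. Dropping the green channel leaves all of this in the images, so the detector may learn to accept the very defects he wants to find.

He should rebuild the reference from zygotes with untagged motors, imaged under screening conditions once a minute until spindle breakdown. The cutoff should come from a held-out set of those cells.

To salvage old footage, he must check each construct against the untagged strain, since tags differ. That means comparing meiosis I, mating-medium mitosis and rich-medium mitosis, with length, duration, velocity and visible defects assessed separately during assembly, metaphase and anaphase. Protrusions need scoring from images because length traces omit them. Only matching meiotic phases belong in training, and since twenty clean cells cannot exclude occasional collapse, Cut7-GFP needs a larger sample.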